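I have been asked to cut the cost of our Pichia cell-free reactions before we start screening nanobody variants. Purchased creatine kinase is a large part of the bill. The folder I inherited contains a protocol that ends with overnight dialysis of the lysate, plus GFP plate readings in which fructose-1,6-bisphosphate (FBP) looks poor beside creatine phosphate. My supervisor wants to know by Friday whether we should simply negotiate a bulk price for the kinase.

Before ordering, I should think about what each fuel asks of the lysate. Creatine phosphate arrives with its own enzyme. FBP needs working glycolysis, and a night of dialysis probably washes out small molecules required for that. These readings therefore only rank the fuels in dialysed material. Leaving that step out can reverse the order in Pichia, with FBP making roughly double the protein.

So I need new lysate. I will bead-beat cold, spin at 1,500 g for five minutes and 8,000 g for ten, and dialyse only half. Each half gets each fuel at 20 mM, with 35% lysate, the same GFP template and blanks lacking template.

Could I just spike our old stock with NAD and phosphate? That does not seem to restore the advantage, and the missing components are unidentified. Extra NAD can even depress output from crude lysate, so it stays out unless it proves useful.

The support for this reversal is slim, so I will tune each fuel separately and repeat with independent preparations. If crude lysate with FBP equals or beats our best creatine recipe, we can drop both the kinase and the dialysis.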